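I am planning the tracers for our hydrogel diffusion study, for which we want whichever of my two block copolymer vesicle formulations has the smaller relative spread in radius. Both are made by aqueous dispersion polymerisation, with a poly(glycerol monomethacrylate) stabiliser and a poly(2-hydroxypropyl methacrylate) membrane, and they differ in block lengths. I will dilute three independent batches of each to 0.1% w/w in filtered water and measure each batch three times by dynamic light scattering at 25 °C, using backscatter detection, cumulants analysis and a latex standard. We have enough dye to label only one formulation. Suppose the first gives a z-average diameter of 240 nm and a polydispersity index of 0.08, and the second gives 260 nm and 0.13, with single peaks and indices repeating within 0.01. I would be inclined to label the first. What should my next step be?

A gap of 0.05 with repeats within 0.01 is unlikely to be chance, and three batches cover variation in synthesis. Filtered water and single peaks make dust or gross aggregation unlikely, while dilution should keep interactions between these neutral vesicles small. Taken literally, the indices imply relative widths of about 28% and 36%. Those widths are weighted by scattered intensity, though, so they depend on how brightly each size appears at your detector.

For hollow particles this large, brightness varies sharply with size. Assuming a typical 633 nm laser and detection at 173 degrees, the scattering vector in water is about 0.026 per nanometre. A thin shell has its first scattering minimum when that number multiplied by its radius equals pi, which gives a radius near 120 nm. That corresponds to a diameter of 240 nm at the middle of the membrane, and somewhat more at the outer surface. Both your formulations lie close to the size that the instrument sees worst.

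What would that do to the index? If a population is centred on the minimum, its typical members are nearly invisible while both tails still scatter, so it looks too broad. If it lies mainly to one side, one tail can be suppressed, and it can look too narrow. Your formulations differ in apparent size and probably in membrane thickness, so they need not be distorted equally. The effect could be large enough to reverse their order, and it would repeat faithfully in every measurement. A narrow standard of solid latex would not expose it.

The first formulation may still be narrower, but I would not stake your only dye on these numbers. Your next step should be cryogenic electron microscopy of both unlabelled formulations, which avoids the collapse caused by drying. Measure several hundred vesicles from each across the batches, sampling different ice thicknesses because thin ice excludes large ones. Then label whichever has the smaller standard deviation of radius divided by its mean.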